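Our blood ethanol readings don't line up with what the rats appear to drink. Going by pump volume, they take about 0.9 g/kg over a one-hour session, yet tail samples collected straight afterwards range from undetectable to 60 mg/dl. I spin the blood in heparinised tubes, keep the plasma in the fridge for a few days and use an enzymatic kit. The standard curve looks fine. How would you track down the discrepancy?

I'd first check whether the rats drink everything the pump delivers. Your upper readings are plausible for 0.9 g/kg spread over an hour, so the undetectable ones are what need explaining.

After the next session, collect what remains in each port with a preweighed tissue and subtract it. Also run each pump into a weighed tube to catch bubbles, leaks or miscalibration. Low readings that follow a chamber suggest a delivery fault.

Next, look at drinking times in the port records. Rats clear roughly 0.3 g/kg an hour and food slows absorption, so a steady sipper with a full stomach can read very low. Standardise feeding, and on one day sample at 30, 60 and 90 minutes.

Then check for evaporation, which a good standard curve won't reveal. Spike blank plasma to 25 and 50 mg/dl and compare fresh aliquots with ones stored your usual way. Use small, nearly full screw-cap tubes, spin cold, and assay that day or freeze at minus 80°C. Check that dilution leaves low samples within the kit's range, and clean tails with water, since alcohol wipes can inflate readings.

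If it remains unclear, give a few rats 1 g/kg intraperitoneally, protocol permitting. Roughly 100 mg/dl at 30 minutes would clear your sampling and assay.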